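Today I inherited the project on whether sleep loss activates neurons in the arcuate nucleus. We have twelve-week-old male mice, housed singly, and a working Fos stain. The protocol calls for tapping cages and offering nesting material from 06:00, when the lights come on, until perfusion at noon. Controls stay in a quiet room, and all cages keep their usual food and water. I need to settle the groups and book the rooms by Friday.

Arcuate neurons respond to both hunger and meals, so Fos alone will not tell me why they became active. Leaving food out guarantees little. Mice kept up all morning can lose about a twentieth of their weight, and their eating may be unchanged or more than doubled. The evidence is narrow and inconsistent between laboratories, so my first booking must be a pilot.

I will weigh every mouse at noon on two baseline days and again after treatment, using its own noon average as the reference. I will also measure what both groups eat, recovering crumbs from the bedding. Those measurements decide the design.

If the deprived mice eat more, I will match intake or empty both groups' hoppers. I must still look at weight, because the extra food might not cover their needs.

If they get lighter, pair-feeding will not rescue the comparison, since a sleeping mouse can manage on a ration that leaves a waking one short. I will need three home-cage groups with water: undisturbed with chow, deprived with chow, and undisturbed without chow from 06:00 to noon. I will try the fast beforehand, adjust it until the losses agree, and record sleep in case hunger keeps those animals up.

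For an approximate shortfall, I can fit intake = a + b × minutes awake to hourly baseline records, then total predicted minus observed intake over the six hours.

Weight loss would also make it worth adding deprived mice given palatable food, alongside sleepers on the same diet. I would confirm that it prevents the loss. Neither this control nor weight matching is validated yet.

Every mouse will be perfused at noon without refeeding, since rebound meals could induce Fos themselves. I will measure corticosterone too, as fasting and deprivation both raise it and handling stress stays uncontrolled.

Activation that fasting reproduces may be metabolic. I will put most trust in activation that differs from both undisturbed groups and persists with supplementation.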